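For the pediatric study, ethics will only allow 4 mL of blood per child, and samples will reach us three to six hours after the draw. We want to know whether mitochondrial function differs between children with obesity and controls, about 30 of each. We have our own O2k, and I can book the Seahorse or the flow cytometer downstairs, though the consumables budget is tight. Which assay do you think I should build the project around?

I would build it around platelet respirometry on your O2k. It is cheap to run, available whenever a child turns up, and platelets make the best use of 4 mL. You can expect roughly 400 to 800 million, enough for two 2 mL chambers at 100 million per mL. The same blood yields perhaps 4 to 8 million PBMCs, often enough for only one chamber.

1. Collect into EDTA and transport at room temperature, never on ice. Standardize fasting and draw time, and postpone after infections.
2. Spin at 200 g for 10 minutes without the brake. Add 1 µM prostaglandin E1 to the platelet-rich plasma, pellet at 1,000 g for 10 minutes, resuspend gently and count.
3. Run one chamber intact in MiR05 at 37 °C, measuring routine respiration, then adding oligomycin, stepwise FCCP, rotenone and antimycin A.
4. Permeabilize the other with a pretitrated digitonin dose, then add pyruvate/malate, ADP, cytochrome c, succinate, FCCP and inhibitors. Prioritize this chamber when yield is low.
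5. Normalize to platelet count and choose one primary outcome beforehand, such as ADP-stimulated respiration with complex I and II substrates.

The delay is your main avoidable confounder. Pilot blood from about five adults at one, three and six hours, then fix a processing window and interleave the groups. Match for age and sex, and record pubertal stage. Thirty per group gives 80% power for about 0.74 standard deviations, so subtle differences could be missed, and platelet findings need not reflect muscle or liver.

Seahorse is better if your hypothesis concerns immune cells, since about 200,000 to 300,000 PBMCs per well on a 96-well instrument allows replicates, but each collection day costs a plate and cartridge. Flow cytometry suits questions about mitochondrial mass or membrane potential in particular subsets, although it does not measure respiration. Whichever you choose, freeze spare plasma for insulin and CRP if consent allows.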